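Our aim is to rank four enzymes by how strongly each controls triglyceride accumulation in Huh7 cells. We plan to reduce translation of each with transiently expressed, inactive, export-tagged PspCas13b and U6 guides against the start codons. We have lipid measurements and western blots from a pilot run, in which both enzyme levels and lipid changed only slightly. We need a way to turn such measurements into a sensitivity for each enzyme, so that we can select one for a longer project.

Let E be the enzyme level and L the lipid level, each relative to a non-targeting control. For moderate changes, sensitivity is approximately S = ln(L) ÷ ln(E). As E approaches one, the denominator approaches zero and noise dominates. A useful ranking therefore requires a clear fall in every enzyme.

That fall arises when guide-loaded Cas13b occupies start codons in the cytoplasm. However, U6 leaves most guide in the nucleus, regardless of the protein's export tag. Blocking can then be partial or absent, making an important enzyme look irrelevant. More replicates will not supply the missing guide, so the cassette must change.

1. The guide must leave the nucleus. Drive it with about 400 bp of human U1 promoter, whose transcripts are capped and exported.
2. It must start cleanly. Put adenosine at +1, since guanosine works less well and pyrimidines disperse initiation.
3. It must stay outside. Substitute a 30-nucleotide spacer and then the direct repeat for the complete snRNA body, discarding stem-loop 4 and the Sm site that signals re-import.
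4. It must end properly. Follow it with the native downstream stretch of about ten nucleotides and the U1 3′ box, using no other terminator or polyadenylation signal.
5. It must meet its protein. Retain export-tagged PspCas13b without nuclear localisation signals.

Validate each spacer with active enzyme before returning to the inactive form. Then measure E for identical spacers from U1 and U6, each against its own non-targeting control. Should you examine localisation by RNA FISH, co-express Cas13, as guides from U1 appear unstable alone.

This design rests mostly on transient reporter work in human lines, so let your blots establish whether native enzymes respond. Calculate S only where E is clearly below one, and rank those enzymes with their uncertainties. Record any enzyme you could not lower as unresolved.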